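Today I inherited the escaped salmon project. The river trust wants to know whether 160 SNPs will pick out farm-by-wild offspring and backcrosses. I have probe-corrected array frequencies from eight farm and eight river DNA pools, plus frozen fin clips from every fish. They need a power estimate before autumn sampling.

Ordinarily I would simulate from held-out pools, but those too can exaggerate divergence through noise and possibly missed rare alleles. I will individually retype some pools' fish and measure excess Fst against an unchanged comparison population. Then I will turn 0 and 1 into 0.025 and 0.975 and, for every frequency f, take the first Beta(kf, k(1 − f)) draw closer to the opposite population. I will start k at 200, decreasing it until panel Fst sheds at least that excess, before simulating hybrids. This buys caution, though only simulations support it.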